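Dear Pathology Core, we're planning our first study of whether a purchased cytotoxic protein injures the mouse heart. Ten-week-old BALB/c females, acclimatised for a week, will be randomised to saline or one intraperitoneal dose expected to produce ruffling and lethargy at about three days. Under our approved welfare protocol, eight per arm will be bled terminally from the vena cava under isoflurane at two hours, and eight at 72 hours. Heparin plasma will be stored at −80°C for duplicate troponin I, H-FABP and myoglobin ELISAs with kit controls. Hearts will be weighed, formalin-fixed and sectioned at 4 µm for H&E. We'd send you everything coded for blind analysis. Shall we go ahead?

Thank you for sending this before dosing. Vena cava collection and coded analysis are sound, so my main question is whether the markers will be in the blood when you collect it. A protein given intraperitoneally must be absorbed, reach the heart and damage cells before anything leaks, which could easily take more than two hours. Once leakage slows, myoglobin and H-FABP clear within hours, and troponin follows. The 72-hour sample therefore mainly reports recent release.

Must release coincide with illness? Ruffling and lethargy could lag well behind heart damage, or come from another organ altogether. The markers could rise and subside within your 70 unsampled hours, while the mice still look well. H&E is an uncertain fallback, because injury that is subcellular or sparsely scattered may not show in a few sections. You could then get normal results throughout from injured hearts.

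Please revise the schedule before dosing. Add terminal bleeds at about 24 and 48 hours, plus 6–8 hours if numbers allow, each with time-matched saline controls and welfare approval. How long troponin stays raised can differ between models and laboratories, so use these samples to check the pattern in yours, and report any negative as applying only to the times sampled.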